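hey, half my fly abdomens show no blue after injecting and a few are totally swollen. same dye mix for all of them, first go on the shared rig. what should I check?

Check the needle and the balance (holding) pressure first, since you may have inherited someone else's settings. Blanks plus swollen flies usually mean uneven delivery: the tip clogs, then clears or chips and dumps far too much.

Fire ten shots into mineral oil and watch between pulses. If dye oozes out, lower the balance pressure or replace a chipped needle. If oil creeps in, raise it slightly. Missing or uneven drops suggest a clog or bubble, so spin the dye for five minutes and load a fresh needle. For adults, about 50 nL is a reasonable target unless your protocol says otherwise, which is a sphere roughly 460 µm across. Recalibrate for every needle.

If the drops are even, it's probably your entry. The tip may be denting the cuticle without piercing it, or dye may be escaping as you withdraw. Go in at a shallow angle through the soft cuticle on the side of the abdomen, pulse once and wait two or three seconds before pulling out. You should see blue straight away. If you don't, test the needle outside the fly, because repeated pulses are an easy way to get a swollen one.

Leave out today's blank and swollen flies, and practise on ten spares. If it's still erratic, ask a regular user to check the holder seal and watch you do a few.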